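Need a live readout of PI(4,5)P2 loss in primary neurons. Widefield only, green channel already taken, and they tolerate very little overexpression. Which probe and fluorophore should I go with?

Go with the PLCδ1 PH domain fused to mScarlet-I, which is bright and monomeric enough to use at low levels. Deliver it by low-dose lentivirus with a synapsin promoter, about a week before imaging, and pick dim cells, because the probe sequesters PI(4,5)P2.

On widefield, measure the rise in somatic cytosolic fluorescence over baseline, avoiding the nucleus, since thin neurites won't show translocation well. A frame every 2 to 5 seconds usually suffices. Finish with 5 µM ionomycin in calcium-containing buffer as a positive control.

This domain also binds IP3, so if your stimulus activates PLC, confirm with the Tubby C-terminal domain, whose R332H variant leaves the membrane more readily. If tolerable expression is still too dim, switch to HaloTag with JF646, where autofluorescence is lower.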